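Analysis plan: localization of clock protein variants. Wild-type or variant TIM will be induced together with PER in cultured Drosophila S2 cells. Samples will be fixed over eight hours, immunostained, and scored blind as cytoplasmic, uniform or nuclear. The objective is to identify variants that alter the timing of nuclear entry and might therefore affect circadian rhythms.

Variant comparisons will follow a wild-type pilot with either constitutive full-length importin α1 or empty vector. This import factor appears scarce in some sublines, making entry slow and partial and potentially masking variant effects. Evidence for that variation is limited, so our own cells must be tested. If supplementation advances onset or raises the plateau, every variant will receive a fixed dose, with matched unsupplemented wells in case excess conceals subtle defects. Because importin supply does not appear to limit period in flies, conclusions about clock timing will require confirmation in pacemaker neurons.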